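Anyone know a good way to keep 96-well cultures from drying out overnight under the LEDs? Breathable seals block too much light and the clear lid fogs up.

Try keeping the clear lid and making it slightly warmer than the cultures, since it fogs when it's the coolest surface. A heated lid set 1 to 2 °C higher is ideal. Otherwise, prewarm the plate and lid, shield them from the incubator fan, and raise the plate off any warm LED board. If fog persists, coat the inside of the lid with 0.05% Triton X-100 in 20% ethanol, pour it off and let it dry in the hood, so condensation forms a clear film.

For evaporation, use 150 to 200 µL per well, fill the outer wells with sterile water, and put a tray of water in the incubator or keep the plate in a loosely closed clear box with damp towels.

If your seals are the white woven kind, a transparent gas-permeable membrane such as Breathe-Easy passes much more light, though it still needs humidity. Clear qPCR film stops evaporation almost completely but restricts oxygen, which affects growth and fluorescent protein maturation. If you can move the LEDs, lighting a clear-bottomed plate from below lets you use any seal.

Before the real run, weigh a plate of medium before and after a night under the LEDs, aiming for less than about 5% liquid loss, and measure the light through whichever cover you choose.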